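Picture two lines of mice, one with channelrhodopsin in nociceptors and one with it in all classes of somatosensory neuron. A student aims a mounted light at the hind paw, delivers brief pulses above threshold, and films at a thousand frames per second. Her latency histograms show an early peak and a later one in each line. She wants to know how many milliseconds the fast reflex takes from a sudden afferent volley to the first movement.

Does she need another stimulus? She would if she were claiming that the lines behave alike overall, because pulses synchronize firing and can hide differences. We would then add slow ramps and compare each animal's median latency and variability. But her question concerns a sudden volley, so synchrony is exactly what she wants, and a ramp would blur her starting time. She should keep the pulses, split the histogram at its trough, and report each mouse's fast and slow latencies from light onset, along with their proportions. The early peak answers her question.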